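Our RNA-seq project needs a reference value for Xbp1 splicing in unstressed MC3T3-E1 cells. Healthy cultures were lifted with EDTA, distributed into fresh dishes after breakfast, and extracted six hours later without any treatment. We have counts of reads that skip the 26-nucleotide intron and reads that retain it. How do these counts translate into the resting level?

Calling these counts the resting level would overestimate it. Junction reads sample the transcripts present at lysis, so skipping/(skipping + retaining) estimates the spliced fraction at that moment. That fraction reflects resting activity plus a transient response accompanying attachment and spreading, which occurs with or without trypsin. In this line, the transient peaks near 6 hours after plating and is gone by 24. One measurement cannot separate the two contributions, however deeply you sequence. Seed new dishes, leave them at least 24 hours, extract while they are subconfluent, and calculate the reference from those reads.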